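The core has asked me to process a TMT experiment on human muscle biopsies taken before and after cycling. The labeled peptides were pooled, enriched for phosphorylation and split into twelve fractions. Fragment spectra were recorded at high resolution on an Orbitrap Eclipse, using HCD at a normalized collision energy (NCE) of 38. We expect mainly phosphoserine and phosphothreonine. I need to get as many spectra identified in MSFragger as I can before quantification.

The collision energy decides this for me. At NCE 38 most phosphates leave during fragmentation, with or without TMT. A variable modification predicts fragments that still carry them, so I should describe phosphate purely as a labile mass offset, which counts toward the precursor mass but need not appear on the fragments.

Should I use both, to be safe? No, because intact candidates supply little evidence here. Their many positional forms may also push up the score cutoff, although that explanation is untested. With TMT, I expect offsets alone to beat the combination by a few percent and the conventional search by nearly a third.

Leaving my TMT label settings in place, I will do the following.

1. I will remove variable phosphorylation completely, since summed offsets also identify peptides with several phosphates.
2. I will switch on labile mode and allow 0, 79.96633, 159.93266 and 239.89899 on S, T and Y.
3. I will enable delta mass localization with a fragment remainder of −18.01056, the modification mass minus the departing phosphoric acid.
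4. I will enter no diagnostic or peptide remainder ions.
5. I will retain neutral loss removal, because ordinary water loss looks like that remainder.
6. I will have mass shifts reported as variable modifications, then run Percolator and filter at 1% FDR.
7. The search cannot place multiple sites, so I will use PTMProphet in lability mode. Its phosphoric acid neutral loss stays out, to stop water losses from steering the assignments.

I should not promise the core a third more phosphopeptides. Extra spectra often repeat known peptides, so that gain may be nearer a tenth, and more matches do not establish better localization. These estimates rest on limited evidence. On two fractions, I will compare unique peptides and confident sites against our usual search, and inspect some new matches for convincing backbone and remainder ions.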